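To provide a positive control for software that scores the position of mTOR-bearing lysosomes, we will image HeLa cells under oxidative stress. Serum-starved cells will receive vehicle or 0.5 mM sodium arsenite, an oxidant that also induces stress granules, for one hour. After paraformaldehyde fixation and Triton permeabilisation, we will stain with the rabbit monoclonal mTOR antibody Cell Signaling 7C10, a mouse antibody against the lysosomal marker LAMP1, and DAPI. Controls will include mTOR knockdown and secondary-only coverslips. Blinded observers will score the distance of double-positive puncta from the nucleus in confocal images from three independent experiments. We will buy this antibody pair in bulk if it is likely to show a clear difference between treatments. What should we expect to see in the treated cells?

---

Lysosomes travel continually along microtubules, with kinesins pulling outward and dynein pulling inward. Oxidative stress from arsenite favours dynein-driven transport. Motors move at roughly a micrometre per second, and the journey in HeLa cells is only ten or twenty micrometres, so even with frequent pauses an hour is ample for lysosomes to gather beside the nucleus.

We then need mTOR to remain on them, or the double-positive puncta would disappear. Its recruitment depends mainly on amino acids acting through the Rag GTPases. Serum withdrawal removes growth factors but leaves the amino acids in the medium, so a lysosomal pool should persist in both groups. Starvation can itself draw lysosomes inward and narrow the contrast, but removing serum alone generally leaves a scattered population with room to move, and both groups share that starting point.

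Stress granules will be forming during the same hour and could recruit some mTOR or attract antibody nonspecifically. However, they have no membrane and lack LAMP1, so requiring both markers in confocal sections should exclude most of them. The 7C10 antibody detects lysosomal mTOR well after this fixation, and the knockdown and secondary-only coverslips address specificity. Cell retraction could also shorten distances, but modest shrinkage would leave puncta spread through the remaining cytoplasm, whereas transport produces a compact cluster. Crowding may merge neighbouring puncta, which affects their count much more than their location. None of these seems likely to erase or reverse the difference.

In the treated cells, we should expect mTOR- and LAMP1-positive puncta to cluster closer to the nucleus, often on one side, with an emptier periphery than in vehicle cells. I am fairly confident of the direction, though less sure of the size, which will vary between cells. Blinded scoring across three experiments should resolve it, so we can go ahead with the imaging and the antibody purchase as planned.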